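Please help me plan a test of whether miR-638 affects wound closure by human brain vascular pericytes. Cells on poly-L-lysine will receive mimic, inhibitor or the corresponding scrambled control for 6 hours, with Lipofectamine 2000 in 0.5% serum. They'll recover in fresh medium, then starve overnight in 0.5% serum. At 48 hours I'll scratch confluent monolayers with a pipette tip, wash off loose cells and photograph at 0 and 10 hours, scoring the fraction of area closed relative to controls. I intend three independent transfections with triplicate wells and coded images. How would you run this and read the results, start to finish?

A scratch closes through migration and division, but over 10 hours in serum-starved pericytes, migration dominates. Could unequal survival distort that? It would take substantial cell loss, and you are scratching only confluent layers, two days after transfection, with loose cells washed away and lipid exposure matched by the controls. Loss on that scale would show in your photographs, so I would run it as planned.

Seed equally, match each oligonucleotide's concentration to its control, and confirm delivery in parallel wells, using miR-638 qPCR for the mimic and target derepression for the inhibitor. Make scratches of similar width, keep the cells in 0.5% serum, and photograph the same marked fields at both times.

On coded images, calculate closure as (initial area minus final area) divided by initial area. Average the triplicates and compare each treatment with its own control, paired by transfection (n = 3), before normalising for display. Slower closure with mimic and faster closure with inhibitor means miR-638 restrains closure, and the reverse means it promotes closure. A mimic-only effect may reflect low endogenous expression.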